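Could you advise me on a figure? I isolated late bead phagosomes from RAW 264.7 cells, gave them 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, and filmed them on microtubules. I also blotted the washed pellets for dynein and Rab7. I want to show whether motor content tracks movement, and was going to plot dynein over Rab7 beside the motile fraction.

Plot dynein and Rab7 separately per phagosome, matching samples by OD600 against a bead standard curve. Cholesterol extraction can strip roughly half the Rab7 and flotillin while sparing dynein, so your ratio would show a false doubling: 1/0.5 = 2.

Then trace dynein staining around at least 20 phagosomes per condition, blind. A steady mean with a smaller standard deviation along each trace suggests that clusters have spread out. Movement can therefore fail with every motor still aboard. Findings differ between labs, so confirm retention in your preparation.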